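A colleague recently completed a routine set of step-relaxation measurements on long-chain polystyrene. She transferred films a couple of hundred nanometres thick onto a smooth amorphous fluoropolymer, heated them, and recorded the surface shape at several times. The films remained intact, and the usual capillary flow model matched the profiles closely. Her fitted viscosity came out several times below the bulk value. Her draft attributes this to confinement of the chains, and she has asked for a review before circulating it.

Refit the profiles with a slip length of 300–350 nm before making any claim about confinement. That is the plateau for polystyrene above roughly 100 kg/mol levelling on this substrate, even though such slow flow suppresses most of the slip seen in dewetting. Its magnitude comes from monomer size times entanglement length, about 155 nm, divided by an adsorption parameter of 0.45. A token correction of a few tens of nanometres is appropriate only for short chains.

Her model returns the true viscosity divided by approximately 1 + 3b/h₀, where b is slip length and h₀ is the lower layer plus half the step. For 200 nm, the divisor is about six, which could account for the whole effect. The close match offers no protection, since slip and reduced viscosity produce very similar shapes.

She should then anneal duplicate films on bare silicon and fluoropolymer side by side. A zero-slip fit on silicon determines v, surface tension over viscosity. Keeping that and the thicknesses constant, she can solve ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] for the best b. If silicon gives bulk viscosity and one b describes several thicknesses, confinement is unnecessary as an explanation.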